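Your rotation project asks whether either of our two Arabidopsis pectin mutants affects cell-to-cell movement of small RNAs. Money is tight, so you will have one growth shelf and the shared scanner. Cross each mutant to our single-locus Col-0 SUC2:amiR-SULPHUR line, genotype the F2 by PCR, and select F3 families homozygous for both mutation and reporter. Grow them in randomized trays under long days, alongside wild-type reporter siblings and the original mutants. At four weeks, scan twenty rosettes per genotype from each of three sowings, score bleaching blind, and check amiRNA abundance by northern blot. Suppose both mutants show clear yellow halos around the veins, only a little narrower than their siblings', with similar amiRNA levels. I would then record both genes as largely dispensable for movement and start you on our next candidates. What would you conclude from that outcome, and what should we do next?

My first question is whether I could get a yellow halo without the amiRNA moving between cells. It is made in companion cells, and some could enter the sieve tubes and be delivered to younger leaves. If that route supplies the halo, which connections have I left untested? The boundary between epidermis and mesophyll is one. Those layers are separate lineages, joined by secondary plasmodesmata made across existing walls, a process that altered pectin could plausibly disturb.

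Anatomy takes me only as far as that suspicion. It took an experiment to show that SUC2 halos can stay clear, though reduced, when transport across the leaf has fallen by half or more. The evidence is thin and our mutants may differ, but I could not record either gene as dispensable from halos and a northern.

I would keep both mutants and first apply carboxyfluorescein to the upper leaf surface, comparing its arrival at the lower surface with that in wild-type siblings. This needs little money or shelf space. To test small RNA itself, I would then cross in an epidermal ATML1:amiR-SULPHUR reporter and scan for partial regreening of the blade. Greener mutants with unchanged amiRNA levels would support impaired movement between layers.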